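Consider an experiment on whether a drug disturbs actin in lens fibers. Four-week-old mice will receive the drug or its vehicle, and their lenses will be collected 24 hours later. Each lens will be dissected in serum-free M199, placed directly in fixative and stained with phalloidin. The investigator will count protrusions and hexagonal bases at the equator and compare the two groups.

A hasty reading would dismiss any spiky fibers as a product of serum-free medium, and so could discard a real drug effect. That artifact arises when intact young mouse lenses are cultured for a day without serum. Their equatorial fibers lose hexagonal bases and gain protrusions, and such cultures call for 1 ng/mL FGF2 and a comparison with fresh tissue.

Here, however, the 24 hours pass inside the animal. The lenses meet M199 only during dissection and are fixed at once. They are themselves fresh tissue and need no FGF2. Adding a culture step to supply it would only introduce another influence on shape, since FGF2 also suppresses normal protrusions.

The ordinary procedure is therefore correct. Dissect both groups in the same way, fix promptly and stain them together. Compare like zones, because the youngest fibers at the fulcrum normally have smooth hexagonal bases, whereas those that have just detached begin to extend posterior lamellipodia. Use the vehicle-treated animals as the baseline, and attribute a consistent difference within a zone to the treatment.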